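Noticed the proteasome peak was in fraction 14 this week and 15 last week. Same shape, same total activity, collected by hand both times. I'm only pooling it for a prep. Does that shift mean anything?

No, a one-fraction shift with the same shape and total activity is normal for hand collection. Small differences in drop size or where you start collecting add up, and an error of just 7% per tube moves you a whole fraction by tube 14. A peak sitting near the boundary between two tubes needs even less.

Go ahead and pool by this week's activity profile, taking the peak and the neighbouring fractions above roughly half its height. Go a little wider if yield matters most, or narrower if you need purity. I'd only look into it if the peak kept moving the same way over several preps, or if it broadened, grew a shoulder or lost activity.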